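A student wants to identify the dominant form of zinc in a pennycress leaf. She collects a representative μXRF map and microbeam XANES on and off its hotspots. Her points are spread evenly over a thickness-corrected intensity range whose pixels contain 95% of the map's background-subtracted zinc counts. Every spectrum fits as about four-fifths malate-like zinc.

1. What is the usual approach, and when does it fail?

Agreement on and off hotspots is read as uniform binding. This fails when all measurable points are enriched and much of the metal lies in unsampled, dilute tissue.

2. Does that happen here?

No. Her points cover the concentrations holding 95% of the zinc, and the remainder is too small to change which form leads.

3. What should she conclude?

She can take the agreement at face value and report that the leaf's zinc is mainly malate-like, without further measurements.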